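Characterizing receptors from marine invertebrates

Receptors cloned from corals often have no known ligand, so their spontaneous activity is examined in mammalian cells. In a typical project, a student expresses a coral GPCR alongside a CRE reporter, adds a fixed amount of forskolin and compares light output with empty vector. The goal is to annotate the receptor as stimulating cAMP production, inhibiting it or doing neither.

Measure the receptor-to-vector luminescence ratio under absent, moderate and strong cyclase stimulation, initially 0, 5 and 50 µM forskolin, and disable Gs and Gi separately. A receptor engaging both may stimulate on a quiet background, inhibit on a strong one and appear inert between them, whatever range the reporter has left. One concentration therefore cannot classify it.

At moderate forskolin, stimulation uncovered by pertussis toxin indicates Gs activity that Gi/o had masked. Conversely, inhibition uncovered in forskolin-responsive Gαs/olf knockout cells supports Gi. These assignments describe the host cells and do not establish coupling in coral.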